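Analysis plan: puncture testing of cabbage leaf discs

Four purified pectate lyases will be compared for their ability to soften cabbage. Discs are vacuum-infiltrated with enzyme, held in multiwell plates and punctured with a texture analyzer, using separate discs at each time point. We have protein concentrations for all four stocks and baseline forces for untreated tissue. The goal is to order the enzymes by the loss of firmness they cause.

Give each enzyme a buffer at its own measured pH optimum before treating any discs. Optima can lie several units apart, so forces recorded in a single buffer partly reflect which enzyme that buffer favors, however precise the instrument.

We will locate the optima by following polygalacturonate cleavage at 235 nm, with 0.1 mM calcium chloride, in overlapping acetate, MES, Tris and glycine buffers spanning pH 3.8 to 10. Each stock will be dialyzed accordingly, spun, reassayed and adjusted to 0.4 mg/mL with equal calcium. Phosphate is excluded because it precipitates calcium.

Every treated disc will be paired with one from the same leaf that receives that enzyme's final dialysate. Inactivated enzyme will test whether softening needs catalysis. At five hours and then daily, we will calculate fractional softening as 1 − (treated force ÷ paired control force). Any buffer that injures discs will be weakened.

Ranks will be reported with their pH. Existing support is limited and mostly visual, so additional discs will receive all four enzymes separately in one common buffer to measure the effect here.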